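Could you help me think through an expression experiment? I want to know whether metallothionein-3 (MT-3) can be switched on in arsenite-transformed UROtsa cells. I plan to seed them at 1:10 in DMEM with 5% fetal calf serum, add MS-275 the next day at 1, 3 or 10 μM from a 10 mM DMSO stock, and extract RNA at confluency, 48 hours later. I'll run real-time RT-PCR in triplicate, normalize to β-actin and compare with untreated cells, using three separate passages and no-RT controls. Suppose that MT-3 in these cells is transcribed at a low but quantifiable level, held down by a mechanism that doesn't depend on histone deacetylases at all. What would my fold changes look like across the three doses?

MS-275 inhibits class I histone deacetylases, so it switches on genes whose repression depends on those enzymes, directly or through an upstream regulator. If the restraint on MT-3 is wholly independent of them, acetylation will rise in the cells while that restraint stays in place. Because the basal transcript is quantifiable, you will have a real Ct in both treated and untreated samples and can calculate a meaningful ratio.

Your comparison is with untreated cells, so could the DMSO produce an apparent induction by itself? From a 10 mM stock, your three doses carry 0.01%, 0.03% and 0.1% DMSO. The solvent's marked effects on differentiation and gene expression generally need around 1% or more, roughly ten times your highest concentration. At your levels, it is unlikely to move MT-3 enough to stand out from ordinary PCR variation.

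That variation will be the main thing you see. A low-abundance transcript can easily wander by about half a cycle between passages after normalization to β-actin, which corresponds to individual fold changes of roughly 0.7 to 1.4. Averaging the three passages should pull these closer together.

You should therefore expect ΔΔCt values near zero and fold changes of about 1 at 1, 3 and 10 μM, with no reproducible dose response. MT-3 will remain detectable at its low starting level.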